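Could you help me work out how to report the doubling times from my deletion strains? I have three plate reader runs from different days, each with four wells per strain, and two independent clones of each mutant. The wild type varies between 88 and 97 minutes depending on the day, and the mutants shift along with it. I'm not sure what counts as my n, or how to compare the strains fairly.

Use the independent run as your replicate, so n = 3, and compare each mutant with the wild type from the same day. The four wells are technical replicates, while the two clones check that the phenotype comes from the deletion. Your day-to-day shift is ordinary, and pairing by day accounts for it.

1. Calculate a doubling time for each well. Subtract the blank, fit ln(OD) against time over the same exponential OD range for all strains, and divide ln(2) by the slope.
2. Average the four wells to get one value per clone per day.
3. Divide each value by that day's wild type. For example, 110 against 88 minutes and 121 against 97 both give about 1.25.
4. Compare the two clones. If they agree, average them within each day, leaving three values per mutant. If they consistently differ, report them separately and suspect a secondary mutation, which a third clone or complementation can resolve.
5. Test the log doubling times, rather than ratios against a wild type fixed at 1. For one mutant, use a t-test paired by day. For several, use ANOVA with strain and day as factors, followed by Dunnett's comparisons with wild type.

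Report the doubling time in minutes as mean ± SD, alongside the ratio and its 95% confidence interval, back-transformed from the log analysis. Plot each day's ratio, with a different symbol for each clone. Your legend could read, "Doubling times were measured in three independent experiments, each with two independent clones per mutant and four technical wells per clone, and compared with wild type on the same plate."

With three runs, a nonsignificant result doesn't show that a mutant grows normally. If differences of around 5% matter, plan two or three more days with fresh precultures, since extra wells add little. Vary the strain positions too, so that edge effects can't masquerade as a phenotype.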